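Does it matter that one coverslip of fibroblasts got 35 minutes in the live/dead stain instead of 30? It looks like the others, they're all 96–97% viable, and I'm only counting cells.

No, it doesn't matter, so count that coverslip with the rest. Five extra minutes may make the calcein slightly brighter, but it won't change which cells score as live or dead, and 35 minutes is within the usual staining window. Your matching 96 to 97% viability bears that out. Just jot the actual time in your notebook and carry on.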